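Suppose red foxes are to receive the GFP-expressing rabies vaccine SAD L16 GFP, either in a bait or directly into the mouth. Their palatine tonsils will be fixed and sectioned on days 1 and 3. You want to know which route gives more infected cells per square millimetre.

What could a count of green cells miss?

Some cells contain viral nucleoprotein (N) without detectable GFP. The balance appears to tip toward N on days 2 and 3, though nobody should assume a size from unquantified images.

How should you score both routes?

Find candidates by N antibody staining, then record each cell's GFP separately. This keeps both signals available, without guaranteeing better accuracy.

What if N-only cells are common or increasing?

Add cell-type markers. Count intact epithelial cells with inclusions as having been infected, and report phagocytes and debris separately.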